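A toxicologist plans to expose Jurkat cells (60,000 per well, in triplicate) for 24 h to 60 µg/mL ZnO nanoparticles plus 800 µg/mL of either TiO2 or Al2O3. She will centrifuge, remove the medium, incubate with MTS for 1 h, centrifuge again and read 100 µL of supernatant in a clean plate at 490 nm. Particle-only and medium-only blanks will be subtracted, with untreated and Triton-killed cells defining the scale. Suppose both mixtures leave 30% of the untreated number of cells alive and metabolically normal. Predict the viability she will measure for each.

If we follow the signal from the cells, the first spin retains both Jurkat cells and most particles, while removing the old medium and its dissolved zinc. Any cells lost during aspiration should be a similar fraction in the controls. The survivors, being metabolically normal, then make about 30% as much formazan, and a one-hour incubation at this density should be reasonably linear.

That formazan could stick to the oxides and be left in the second pellet, a loss that particle-only blanks would miss. There is roughly 0.1 mg of oxide per well, so bare surfaces, especially alumina, could bind a meaningful amount of the anionic dye. However, these particles have spent 24 hours in culture medium, presumably with serum, and are coated with protein and phosphate that greatly outnumber or outweigh the dye. Lowering 30% to 20% would require capturing a third of the product, which is unlikely on those surfaces. Incubating cell-made formazan with medium-aged particles would check this easily.

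Particles could also travel into the reading plate and scatter light, with TiO2 in particular mimicking protection. That would be serious if she read the original wells, but these oxides agglomerate in medium and pellet readily. She transfers only supernatant, and the matched blanks subtract remaining turbidity and any direct MTS reduction. Only a substantial difference in carryover between samples and blanks would matter.

You should expect her to measure about 30% viability for both ZnO plus TiO2 and ZnO plus Al2O3, with no meaningful difference between them.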